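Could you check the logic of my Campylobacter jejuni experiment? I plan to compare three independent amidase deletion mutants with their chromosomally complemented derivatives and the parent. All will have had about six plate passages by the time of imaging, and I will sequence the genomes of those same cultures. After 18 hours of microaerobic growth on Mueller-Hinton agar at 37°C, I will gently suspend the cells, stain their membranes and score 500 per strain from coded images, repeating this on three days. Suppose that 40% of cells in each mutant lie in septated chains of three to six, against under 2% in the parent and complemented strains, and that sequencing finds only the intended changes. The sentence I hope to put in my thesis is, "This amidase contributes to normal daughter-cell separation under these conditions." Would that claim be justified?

A difference of 40% against under 2%, repeated across three mutants and three days, is far beyond counting noise, and coded images leave little room for biased scoring. What needs thought is whether the chains represent failed separation and whether the deletion causes them.

C. jejuni can clump, and it can elongate under stress, but neither readily produces rows of three to six compartments divided by septa. Your membrane stain distinguishes those from undivided filaments. Suspension might break some chains, although that would tend to lower the count, and all strains receive the same gentle treatment. A modest difference in growth phase at 18 hours is also a poor explanation for so large a contrast.

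The cause deserves care in this organism, because its phase-variable genes switch frequently and laboratory passage can select changes in cell shape. Six passages give that some opportunity. However, an unrelated change would have to arise in all three independent mutants and then disappear or be masked in each complemented derivative, while sparing the equally passaged parent. You will also have sequenced the very cultures you imaged, so you are not relying on the genotype of an earlier stock. Sequencing can be imperfect in homopolymer tracts, but a missed switch would still have to follow that improbable pattern. An effect of the deletion on downstream genes is answered by the rescue when you restore the amidase gene.

Your sentence also stays within the evidence. Saying that the amidase contributes allows for the 60% of cells outside chains and for other enzymes sharing the job. You do not claim that it cuts septal peptidoglycan directly, which would need biochemical support, and you limit the statement to the conditions tested.

With those results, I would be very confident in the claim, and I would not add another experiment to support it. Put the sentence in your thesis as written.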